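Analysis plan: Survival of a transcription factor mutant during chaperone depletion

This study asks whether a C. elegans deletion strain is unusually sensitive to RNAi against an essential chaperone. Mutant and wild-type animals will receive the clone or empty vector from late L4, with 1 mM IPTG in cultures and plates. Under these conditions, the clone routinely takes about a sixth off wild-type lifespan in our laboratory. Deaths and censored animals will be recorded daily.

Full induction can obscure sensitivity when silencing an essential gene is so damaging that animals die early with or without the protective pathway. That would be a concern if wild type lost something like 40% of its lifespan, and we would then reduce IPTG. Here wild type loses about a sixth, which is already a clear but modest stress with room for a mutant to do worse. We will keep the standard 1 mM protocol.

Induction time and bacterial density will be the same in all groups, including empty vector. We will plot Kaplan–Meier curves and compare the two treated genotypes by log-rank test. To account for baseline longevity, we will also report each genotype's proportional reduction, defined as 1 − (mean RNAi lifespan / mean empty-vector lifespan). Chaperone transcript will be measured by qRT-PCR to establish that the strains are silenced to a similar degree.

Shorter treated survival together with a larger proportional reduction in the mutant will support increased sensitivity. Similar responses will be reported as no detectable difference under this stress.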